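To measure a sugar polymer released by diatoms, you digest it with specific enzymes and detect the products. Simply concentrate and desalt the culture medium, though, and you may see nothing. Other retained polymers possibly block the enzymes, so you must purify first.

Now think of testing sheep for a respiratory bacterium by PCR. Something in nasal swab extracts inhibits amplification, and a tenfold dilution can turn a negative into a positive. Each time, the target is hidden by the company it keeps.

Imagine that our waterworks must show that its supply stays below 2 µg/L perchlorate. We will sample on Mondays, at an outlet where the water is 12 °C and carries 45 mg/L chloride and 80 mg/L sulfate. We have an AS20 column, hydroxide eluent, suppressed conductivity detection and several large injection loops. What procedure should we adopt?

We are seeking a trace among far more plentiful substances, and taking more sample gives those substances more opportunity to interfere. Our counterparts of the inhibitors are the everyday anions. There is no enzyme to block, but their enormous peak trails into perchlorate's and spoils its integration. We could certify water that fails.

Near 1 µg/L, direct injection against reagent-water standards can come out 30–50% low. The bigger the loop and the lower the level, the worse it gets, so distrust a narrow pass, however precise.

Laboratories disagree about this, so measure your own recovery. Spike similar perchlorate-free water at 2 and 5 µg/L, try several loops, and look for 85–115%. If recovery stays poor, we have little room to dilute, so purify with barium/silver/hydrogen-form cartridges, adding calcium chloride unless you know calcium is sufficient. Treat blanks and low spikes identically, and confirm borderline results by mass spectrometry.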